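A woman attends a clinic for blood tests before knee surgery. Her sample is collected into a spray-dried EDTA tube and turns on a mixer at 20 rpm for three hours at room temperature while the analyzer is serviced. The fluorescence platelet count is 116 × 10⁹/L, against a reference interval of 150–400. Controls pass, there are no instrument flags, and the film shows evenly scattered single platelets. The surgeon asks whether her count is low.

**1. When can a long wait on a mixer explain a low platelet count, and does it here?**

It can when the blood is in citrate or magnesium sulfate. Gentle, continuous turning makes platelets aggregate in those tubes, and roughly 30% drop out of the count over three hours. A mildly low result then often belongs to someone with a normal count. This woman's blood was in EDTA, in which the same handling barely changes the count. The mixer therefore does not explain her result.

**2. What checks and calculations are needed before release?**

First, confirm the anticoagulant, delay, agitation and counting mode from the label and log. They are EDTA, three hours, slow rotation and fluorescence.

Second, consider dilution. The factor of 1.1 compensates for liquid citrate, so it does not apply to a spray-dried EDTA tube.

Third, make the usual checks for any low count. Inspect the tube for a clot, review the controls and flags, and examine the film. Some people's platelets clump in EDTA itself, which is a separate problem, but her evenly scattered single platelets give no sign of it.

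Finally, compare the unadjusted value with the reference interval. At 116, it lies below the lower limit of 150.

**3. What should the surgeon be told?**

Provided the tube is free of clots, report 116 × 10⁹/L as measured and describe it as mild thrombocytopenia. Follow-up proceeds in the ordinary way, with a look at earlier counts, a review of her history and medicines, and a repeat if the finding is new. No handling allowance belongs on the report. Dividing by 0.70, as one would for citrate rotated this long, would produce about 166 and hide a low count from someone who is about to operate.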